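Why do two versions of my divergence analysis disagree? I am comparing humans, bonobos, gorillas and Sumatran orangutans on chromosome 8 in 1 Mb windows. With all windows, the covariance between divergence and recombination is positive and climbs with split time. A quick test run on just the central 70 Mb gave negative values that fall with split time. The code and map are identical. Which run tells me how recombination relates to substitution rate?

Both can be right, and you should report them separately. The tips combine high recombination with somewhat faster substitution, probably helped by GC-biased gene conversion. That can overwhelm an interior where substitution slows as recombination increases.

For divergence d, recombination r, substitution rate k and split time T, Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r). Only the last term accumulates, so your falling line suggests that Cov(k, r) is negative in the center. More efficient purifying selection would do that, although mutation rate variation could too.

To confirm it, draw divergence against position and look for tips that curl higher in older pairs. Recompute with several boundaries near the curl and see whether the sign holds. For error bars, resample one set of blocks for all pairs in each replicate. Then ask whether exon density or GC content explains the slope, and whether the change dwarfs modern diversity–recombination covariances, which would argue against ancestral population size.

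Not everyone finds this reversal, so try other chromosomes before treating it as general.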